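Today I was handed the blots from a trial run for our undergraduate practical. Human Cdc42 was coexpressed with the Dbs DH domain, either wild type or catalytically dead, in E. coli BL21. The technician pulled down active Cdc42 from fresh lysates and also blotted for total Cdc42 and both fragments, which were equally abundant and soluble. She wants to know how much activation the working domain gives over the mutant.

Is the mutant a fair baseline? In animal cells, a dead DH domain can elevate Cdc42-GTP, apparently by drawing inhibitory myosin II away from resident GEFs. That finding varies by lab, and there I would check it against a tag-only sample. But these are E. coli, which have neither myosin II nor Dbl-family GEFs of their own, so nothing can be released. Her comparison stands. I will calculate active over total Cdc42 for each culture, divide the wild-type value by the mutant value, and send her that fold change.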